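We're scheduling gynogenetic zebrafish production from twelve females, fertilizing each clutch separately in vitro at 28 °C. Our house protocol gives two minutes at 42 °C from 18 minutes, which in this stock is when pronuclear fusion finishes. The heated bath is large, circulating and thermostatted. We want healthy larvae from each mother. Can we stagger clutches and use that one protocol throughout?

Successive tubes might cool a small bath, but yours will hold its temperature.

Reusing a fixed time for a severe treatment can be costly, because it may work reliably while catching its target at a vulnerable stage. Starts at 13 or 22 minutes do that, doubling genomes in embryos that often develop badly. The avoidable harm arises when heating misses the roughly two-minute gap between fusion and prophase, where tolerance is highest for unknown reasons. Your house time already falls there, in your own stock and at your working temperature.

Go ahead with it for all twelve. Fertilize in three rounds of four clutches, five minutes apart, giving each its own timer. Shock each at 18 minutes, sort at 35–45 and 50–60 minutes, and finish sorting before beginning the next round.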